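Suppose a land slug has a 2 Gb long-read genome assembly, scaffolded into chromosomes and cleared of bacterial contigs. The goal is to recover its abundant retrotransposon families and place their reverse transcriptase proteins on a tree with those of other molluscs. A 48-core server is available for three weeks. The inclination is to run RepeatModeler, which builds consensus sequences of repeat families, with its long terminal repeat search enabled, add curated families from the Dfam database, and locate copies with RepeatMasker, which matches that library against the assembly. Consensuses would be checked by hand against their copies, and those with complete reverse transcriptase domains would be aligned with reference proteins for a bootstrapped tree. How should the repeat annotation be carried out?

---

Slug repeats are poorly represented among Dfam's curated families, so would much of the genome go unrecognised? It would if Dfam were the only library, because nucleotide similarity between distant retrotransposons fades quickly. Here RepeatModeler builds families from the slug's own assembly, which requires only that they be repeated. Some may be labelled unknown, but selection for the tree rests on a complete reverse transcriptase domain, and that remains recognisable at the protein level across animals.

Does it matter that RepeatModeler samples the genome? Its default rounds examine roughly 400 Mb, about a fifth of this assembly. A family with five copies could easily be missed, but one with a thousand would contribute around two hundred, ample for a consensus. The goal concerns abundant families, and the structural search for long terminal repeats adds a second route to discovery. Long reads also make it likely that intact copies were assembled.

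Could the consensuses be too broken to yield proteins? Many non-LTR retrotransposon copies are truncated at their front ends, and old copies accumulate stops and frameshifts. Independent mutations largely cancel in a consensus, though, and abundant families offer the best chance of long copies. Checking by hand against those copies will reveal fragments and chimeras, while requiring a complete domain keeps partial proteins out of the alignment.

Will it fit into three weeks? On 48 cores, I would expect RepeatModeler with the LTR search to take several days for 2 Gb, and RepeatMasker a few more at most. Even a slower run leaves a margin, and curation and a tree of some hundreds of protein domains need little server time.

I would carry out the annotation as proposed: run RepeatModeler with the LTR search, add the curated Dfam families, locate copies with RepeatMasker, and check the consensuses by hand before aligning the complete domains. I am fairly sure this will recover the abundant families and place them among those of other molluscs.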